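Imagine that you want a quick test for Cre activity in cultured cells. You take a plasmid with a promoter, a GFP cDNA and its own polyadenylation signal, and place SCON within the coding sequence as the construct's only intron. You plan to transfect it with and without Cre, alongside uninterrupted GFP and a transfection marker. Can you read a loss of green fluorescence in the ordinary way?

Notice that this transcript has no later exon. In a native gene, the cassette's donor can reach past the rest of its host exon and join the next one, discarding coding sequence. Findings on that vary from lab to lab, so there you would check each allele's RNA. Our message ends at the plasmid's polyadenylation signal without offering any such exon to join. So go ahead: confirm that the reporter glows without Cre, normalise to your transfection marker, and read the Cre-dependent drop as recombination.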